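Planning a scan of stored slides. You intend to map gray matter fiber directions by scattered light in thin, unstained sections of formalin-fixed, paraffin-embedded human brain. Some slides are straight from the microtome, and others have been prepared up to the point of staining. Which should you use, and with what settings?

Orientation maps arise because fibers scatter light mainly across their length, producing paired brightness peaks as the illumination circles. In at least some 5 µm human brain sections, gray matter shows these peaks in paraffin but loses them after xylene. White matter keeps them, so it cannot serve as your quality check.

**Slides still in wax.** Scan these as they are. They are much brighter, so give them their own shorter exposure.

**Slides already dewaxed.** Rehydration is worth a try, with no assurance of success. Pass a spare through graded ethanol to water and expose just under saturation. Look for distinct gray matter peak pairs that agree between adjacent pixels and ignore knife marks, preferably alongside a neighboring waxed section. If you find them, treat the rest alike.

**If a stain is acceptable.** H&E or Luxol fast blue recovers some orientations, though perhaps not the whole map.

Compare specimens at one stage only. If the spare fails and the map must be label-free, cut new sections and scan them in paraffin.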